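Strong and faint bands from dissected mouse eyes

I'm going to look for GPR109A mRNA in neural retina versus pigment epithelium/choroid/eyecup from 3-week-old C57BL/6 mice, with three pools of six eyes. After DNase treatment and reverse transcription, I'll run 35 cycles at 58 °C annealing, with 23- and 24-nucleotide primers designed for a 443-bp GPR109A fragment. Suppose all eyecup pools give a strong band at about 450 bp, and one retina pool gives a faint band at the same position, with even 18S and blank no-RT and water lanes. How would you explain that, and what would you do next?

GPR109A mRNA is expressed mainly in the pigment epithelium/choroid/eyecup fraction, and the faint retinal band most likely comes from a little pigment epithelium carried over during dissection. Next, I would test all three retinal cDNAs for an epithelial marker such as Rpe65, ideally by qPCR alongside GPR109A.

The pigment epithelium interdigitates with the photoreceptor outer segments, so fragments readily come away with the retina. One imperfect dissection among six eyes could give a visible band after 35 cycles, which would explain why only one pool is positive. Even 18S argues against a gross difference in input, and the blank controls argue against genomic DNA or contaminated reagents.

Could the band be an unrelated product? That would require both primers to bind another transcript, in the right orientation and at almost exactly the intended spacing. With 23- and 24-nucleotide primers annealed at 58 °C and a reproducible band of the predicted size, that is unlikely. A 443-bp product looks like 450 bp on a gel, so it is reasonable to read it as GPR109A.

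If Rpe65 is clearly highest in the positive retinal pool, carryover is the explanation to accept. If it is similarly low in all three, the band more likely reflects a trace of retinal expression near the detection limit, perhaps from microglia. Either way, the eyecup fraction is the main source.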